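## What happens

Mouse embryonic stem cells that cannot make FGF4 proliferate much more slowly during long-term culture in serum-free 2i+LIF. This is bench experience, with no firm figure for size or onset. Because 2i already inhibits MEK downstream of FGF4, it is tempting to give mutant and parental cells the same medium and schedule, but that can leave you far short of mutant cells. Your best bet is to maintain the mutants with serum from the outset.

The cause is unknown. FGF4 loss itself is one possibility, but mutant versus parent is not a like-for-like comparison. The mutants have also undergone extra editing and subcloning, which could be responsible instead.

## How to maintain the cells

Grow mutants on fibronectin in N2B27 with 1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF and 10% fetal bovine serum. This is a workable recipe, though not shown to be better than alternatives. Parental stocks can stay serum-free.

Remove serum at least one day before experiments. Its effects may last longer, so give parental controls the same serum history.

Set splits from counts. Fold expansion per passage, F, is cells harvested divided by cells seeded. Split no more thinly than 1:F. To obtain N cells after k passages, seed at least N/F^k cells, assuming that F stays constant and you replate every cell. Bank early.

## If you must stay serum-free

Anyone who needs long-term serum-free culture should first count two mutant clones and the parent side by side for several weeks, with and without serum, ideally including a mock-edited subclone. Stay serum-free if none slows, but examine the medium, drug selection and clones if controls also slow or serum does not help.

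If only the mutants slow, first try shortening the serum-free period and splitting gently, with a backup in serum. After a pulse of an inducing transcription factor, recombinant FGF4 restores primitive endoderm-like differentiation in inhibitor-free medium, but check before relying on it for growth in 2i+LIF.

## How far this holds

The experience covers Fgf4-mutant subclones of E14tg2a cells carrying inducible GATA4-mCherry, in a culture system that uses G418 selection. Check before assuming that other backgrounds, N2B27 formulations or FGF pathway mutants behave the same way or escape the problem. It gives no reason to abandon brief serum-free assays or conventional serum+LIF culture.

By default, keep the mutants in 2i+LIF with 10% serum, plan expansion from counts, and withdraw serum from mutants and matched controls at least one day before experiments.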